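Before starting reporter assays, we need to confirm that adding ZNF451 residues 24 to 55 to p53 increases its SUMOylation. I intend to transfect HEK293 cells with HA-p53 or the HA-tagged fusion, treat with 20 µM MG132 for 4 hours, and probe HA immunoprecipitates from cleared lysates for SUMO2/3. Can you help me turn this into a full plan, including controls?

The most useful change is to take MG132 out of your default protocol. SUMO chains can send proteins to the proteasome, so adding it seems sensible, but that treatment lowers the SUMO2/3 signal on this fusion in cleared HEK293 lysates. The amount of fusion isn't significantly affected, so you could see good expression and underestimate the module. Not every lab gets the same answer from proteasome inhibition, which is why the plan includes your own check.

1. Build an inactive fusion by changing four residues to alanine in each of the module's two SUMO-interacting motifs. Mutating only the first suppresses activity in purified reactions, but in cells that fusion is still partly modified and transcriptionally repressed, which would also confuse your reporter assays.

2. Transfect matched dishes with the intact fusion. Give half 20 µM MG132 for 4 hours and half vehicle.

3. Harvest each group by standard lysis and by hot SDS lysis, with N-ethylmaleimide to inhibit SUMO proteases. Hot SDS recovers any insoluble conjugates that you would otherwise spin away. Dilute it to about 0.1% before adding beads.

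4. Immunoprecipitate with anti-HA, blot for SUMO2/3 and HA, and divide the first signal by the second using unsaturated exposures.

5. Fix your conditions. Retain MG132 if the ratio rises. Change to hot SDS if it falls only with standard lysis. Drop the drug if it falls with both or doesn't move.

6. Under those conditions, compare unfused p53, the intact fusion and the double mutant in independent transfections. Immunoprecipitate all three, because a clean-looking lysate lane can hide faint modification of your control.

If the intact fusion consistently gives more SUMO2/3 per unit of HA than both controls, conclude that the module increases SUMOylation and move on to the reporter assays.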